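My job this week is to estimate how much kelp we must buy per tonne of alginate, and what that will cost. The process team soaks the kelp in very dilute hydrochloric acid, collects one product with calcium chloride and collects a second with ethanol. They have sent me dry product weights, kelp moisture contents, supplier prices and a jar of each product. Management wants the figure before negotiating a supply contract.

Tonnes of dry kelp per tonne of alginate will be 100 divided by the percentage yield, so everything hangs on that yield. All I have is the weight of whatever calcium precipitated. After such a gentle soak, alginate may be a minor ingredient, with less mannuronic acid present than fucose. If I overstate yield fivefold, I budget for a fifth of the kelp. An error that large or larger is plausible, though too weakly documented for me to guess a discount.

I'll send washed, dried material from both jars for hydrolysis and anion-exchange sugar analysis, with an alginate standard to correct for losses. I need the masses after washing too. Adding the corrected mannuronic and guluronic acid mass fractions and multiplying by 0.907 gives me alginate content. Multiplying that by product mass, dividing by dry kelp mass and multiplying by 100 gives yield.

The second jar matters because alginate can pass through the calcium step. I'll count that share as saleable only if we also cost its separation. I won't quote a purchase volume until the sugars are back.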